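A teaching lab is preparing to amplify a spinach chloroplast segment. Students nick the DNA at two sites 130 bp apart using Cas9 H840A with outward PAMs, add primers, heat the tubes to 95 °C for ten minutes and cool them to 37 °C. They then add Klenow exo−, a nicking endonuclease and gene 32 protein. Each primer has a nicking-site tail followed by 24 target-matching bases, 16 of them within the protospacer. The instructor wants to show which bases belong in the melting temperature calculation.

A melting temperature describes the bases that actually pair, so derive it from the template each primer meets.

The first template is a nicked chloroplast strand. After melting and cooling, it offers all 24 complementary bases, while the tail initially has no partner.

The second template is the strand copied from the other primer, and its length depends on whether anything obstructs Klenow. In reactions where Cas9 remains bound, copying apparently ends at the opposite protospacer's inner boundary. Only the primer bases beyond that boundary could then pair, and they would need their own Tm above 50 °C. Here, ten minutes at 95 °C denatures Cas9 and releases the DNA before Klenow is added. Copying continues to the template's end or through the far site, so the second template also offers 16 + 8 = 24 bases.

The standard calculation is therefore correct. Enter all 24 bases, without the tail, into a nearest-neighbor calculator at the reaction's salt and primer concentrations. Look for similar values comfortably above 37 °C, and check for hairpins and dimers. The eight inner bases need no separate threshold.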